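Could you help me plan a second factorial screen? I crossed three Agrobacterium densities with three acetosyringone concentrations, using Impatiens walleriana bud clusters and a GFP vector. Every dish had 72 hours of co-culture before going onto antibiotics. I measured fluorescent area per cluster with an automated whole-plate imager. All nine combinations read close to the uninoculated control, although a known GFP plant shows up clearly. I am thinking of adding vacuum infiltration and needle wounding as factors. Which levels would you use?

Expression in these clusters generally stays near the floor until co-culture lasts six or seven days. All your treatments shared a 72-hour limit, so the flat images say little about density or acetosyringone. Make duration your next factor, and postpone vacuum and wounding.

1. Fix the inoculum at OD600 0.5 in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Soak the clusters for 30 minutes and draw off the liquid.
2. Use agar-free 100 mm dishes, each holding ten clusters on filter paper with about 40 µL of inoculation medium. So little moisture keeps overgrowth down for up to ten days, making longer contact practical.
3. Assign four dishes each to three, five, six, seven and nine days, dark at 24°C. Inspect for drying, and start selection as each period ends.
4. Image everything at the same interval after inoculation. Record the percentage of inoculated clusters expressing GFP, plus browning and overgrowth.

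Repeat the screen, because the timing has little independent support. Adopt the shortest period giving near-maximal expression and healthy regeneration. I would expect six days.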